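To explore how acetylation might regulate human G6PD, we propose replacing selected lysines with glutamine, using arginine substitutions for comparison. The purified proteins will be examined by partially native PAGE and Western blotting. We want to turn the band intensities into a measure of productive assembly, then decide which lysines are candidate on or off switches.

Start with what reaches the membrane. A dimer band contains whatever stays paired during electrophoresis, whether active or not. Write the monomer signal as M and the three dimer-region signals as D1, D2 and D3, with D3 the slowest. Let their sum be T.

The obvious index, (D1 + D2 + D3)/T, rises whenever protein moves from M to D3. But wild type lies mostly in M, and some severe, weakly active variants show exactly that shift. An inhibitory mimic that behaved likewise would be labeled an on switch.

We therefore need each fraction separately, especially the excess E = (D3/T) for the mutant − (D3/T) for wild type.

Because the shift is not seen in every laboratory, establish over three or more repeats that a known Class I variant gives positive E, reduced monomer and low activity. If it does, positive E in a mimic suggests damage, though zero does not exclude it. If it fails, assess assembly by size exclusion.

Assay all the proteins, and nominate a lysine only when its glutamine mimic changes activity relative to both wild type and the arginine control.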